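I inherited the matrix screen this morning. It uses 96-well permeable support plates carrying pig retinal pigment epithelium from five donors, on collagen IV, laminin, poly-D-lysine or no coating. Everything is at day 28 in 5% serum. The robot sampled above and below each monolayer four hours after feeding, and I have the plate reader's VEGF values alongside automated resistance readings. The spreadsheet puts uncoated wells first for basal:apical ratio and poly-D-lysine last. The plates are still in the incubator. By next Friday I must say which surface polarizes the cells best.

If I simply forwarded that ranking, I could reject coatings whose cells are well polarized. Four-hour VEGF ratios can look flat or reversed on coated supports, which flatters bare ones. The coating might hold back basal VEGF, or basal bias might depend on slow apical clearance. Both ideas are unproven. I need a measurement made on the cells themselves, so I will rank by the location of bestrophin-1 (BEST1), which belongs in the basolateral membrane.

1. I will sample every donor on every surface now, while age and serum match. Resistance stays a continuous measure, since a cutoff of 200 Ω·cm² would discard many ordinary porcine cultures.
2. I will fix the membranes for 30 minutes in 4% paraformaldehyde, saving some material for ZO-1 and actin staining.
3. The rest will go through 10% and 20% sucrose for 30 minutes each, then 30% overnight at 4 °C.
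4. After embedding, I will cut frozen cross-sections at 10 µm, stain BEST1 and nuclei, and image at about 63×.
5. I will outline both cell surfaces and calculate (summed basolateral fluorescence ÷ basolateral signal area) ÷ (summed apical fluorescence ÷ apical signal area). Anything above one is correctly oriented.
6. The mean of that index across donors will set my ranking. Where gaps lie within donor variation, I will report a tie and choose on resistance, morphology and how reliably cultures succeeded.
7. I will check that my choice has continuous junctions, circumferential actin and few mesenchymal cells.

Spare wells can provide a 24-hour VEGF collection, with each concentration multiplied by its compartment volume. That will only be corroboration, because longer collection is not known to remove coating effects. Plotting it against the BEST1 index will show me whether the two agree in our plates. If they conflict, my recommendation follows BEST1.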